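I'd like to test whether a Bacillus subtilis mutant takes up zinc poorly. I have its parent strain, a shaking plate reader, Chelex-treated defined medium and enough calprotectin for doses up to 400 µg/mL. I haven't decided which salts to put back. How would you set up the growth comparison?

Your tools remove more than the nutrient you're studying, and an unintended deficiency can stop otherwise competent cells. Worm larvae, for instance, can arrest on modestly diluted heat-killed food, probably because heating has already destroyed essential nutrients.

Both Chelex and calprotectin take manganese as well as zinc. Your parent strain could therefore struggle as much as the mutant, making the gene look irrelevant. This can happen in Acinetobacter, but labs disagree, and in Bacillus it is only my suspicion.

Restore calcium, magnesium and iron, and run the main series with about 25 µM final manganese and no added zinc. Pilot manganese tolerance first. Alongside, test neither metal, 25 µM zinc, and both. If I'm right, manganese alone should widen the gap between strains, and zinc should close it.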